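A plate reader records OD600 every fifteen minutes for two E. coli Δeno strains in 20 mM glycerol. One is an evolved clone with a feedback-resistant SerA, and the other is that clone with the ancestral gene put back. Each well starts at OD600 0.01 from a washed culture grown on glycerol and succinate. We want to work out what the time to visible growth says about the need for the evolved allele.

Reading any rising curve as proof of dispensability confuses the revertant with its mutant descendants.

Suppose a fraction f of the inoculum carries suppressors growing at rate μ, while the rest cannot grow. Then OD(t) = 0.01[(1 − f) + f exp(μt)], and for small f, OD reaches 0.1 at t ≈ ln(9/f)/μ. Every tenfold increase in f brings growth forward by about 3.3 doubling times.

The preculture sets f. Many substitutions relieve feedback inhibition, so suppressors arise readily. While rare, those with growth rate advantage s increase over time T as f ≈ f₀ exp(sT). Glycerol can make s positive even when succinate lets everyone grow. Washing leaves f unchanged.

The strongest remedy is therefore to shrink s by replacing glycerol. Preculture both strains in M9 with 40 mM succinate and xylose, provisionally 5 to 10 mM. Limit T by minimizing passages. Because f₀ varies by chance, use about eight independent colonies, plot each for at least five days, and sequence the whole serA gene from growers.

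The algebra cannot guarantee that xylose removes the advantage, so compare escape after each candidate medium.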